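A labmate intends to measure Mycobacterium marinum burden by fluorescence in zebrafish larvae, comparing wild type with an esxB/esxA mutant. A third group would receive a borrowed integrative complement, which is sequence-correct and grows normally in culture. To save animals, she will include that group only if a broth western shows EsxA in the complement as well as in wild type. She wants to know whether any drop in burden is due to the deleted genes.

The western should not decide whether the third group exists. In Dictyostelium, a complement of this type can bring growth back to about wild-type levels with EsxA undetectable in broth. She cannot count on that in an animal, but neither can she read a blank lane as proof of failure. Dropping the group would also remove the control that ties reduced burden to the genes.

She should include the complement in her first larval comparison, under her approved protocol, beside wild type and the mutant. She should verify similar initial burdens and compare fold change in fluorescence across independent experiments. The western belongs in the report as a description of broth expression, separate from the larval outcome.

If burden stays low or intermediate, insufficient expression is one possibility. She should recheck the construct and assess the envelope lipid PDIM by thin-layer chromatography, then seek another clone if both are fine.

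My recommendation is to keep the third group, and to accept the strain for larval growth if it consistently exceeds the mutant and approaches wild type.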